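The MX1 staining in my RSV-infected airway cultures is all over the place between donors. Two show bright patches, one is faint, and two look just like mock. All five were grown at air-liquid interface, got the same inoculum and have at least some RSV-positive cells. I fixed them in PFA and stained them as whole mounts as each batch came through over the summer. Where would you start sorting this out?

I'd start by staining spare infected and mock membranes from all five donors together, because donor is currently confounded with staining batch. Use identical imaging settings and include a culture given 1,000 U/ml interferon beta for 24 hours. Check fixation and storage records too, since prolonged PFA exposure can weaken staining.

If the differences persist, compare MX1 with RSV-positive area across each membrane. The same inoculum can give very different infections, and a few infected cells may induce little interferon. Use z-stacks, as mucus and thick epithelium can limit antibody penetration.

I'd only believe a donor effect if it repeats at similar infection levels. Without spares, regrow bright and negative donors side by side, adding MX1, IFNL1 and RSV qPCR.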